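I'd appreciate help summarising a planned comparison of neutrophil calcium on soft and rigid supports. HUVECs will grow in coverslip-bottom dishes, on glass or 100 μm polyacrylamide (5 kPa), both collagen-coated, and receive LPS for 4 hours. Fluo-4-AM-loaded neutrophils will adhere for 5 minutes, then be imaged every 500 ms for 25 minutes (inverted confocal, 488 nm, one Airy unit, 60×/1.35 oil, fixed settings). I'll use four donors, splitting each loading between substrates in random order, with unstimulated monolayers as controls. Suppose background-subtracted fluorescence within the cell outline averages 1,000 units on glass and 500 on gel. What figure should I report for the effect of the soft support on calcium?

I'll start with what differs between the dishes besides stiffness. Donor, dye loading and settings are matched, but the light path isn't. On glass, the neutrophils sit a few micrometres above the coverslip, whereas on gel they sit beyond 100 μm of something that is mostly water.

Could the gel absorb or scatter half the light? I doubt it, because thin polyacrylamide is nearly transparent at these wavelengths. Its refractive index worries me much more. It is about 1.34 to 1.36, while the oil objective is corrected for about 1.52. At this aperture and depth, that mismatch causes severe spherical aberration. The excitation focus spreads, and a one-Airy-unit pinhole rejects much of the blurred emission. I'd need a twofold loss to explain the whole result, and my rough estimate is that losses of that size or more are quite plausible, even averaged over a cell.

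Would that error cancel? Background subtraction removes an offset, but this loss is multiplicative, and fixed settings simply preserve it. Fluo-4 has no internal reference. The unstimulated controls share each substrate's optics, so they help compare fold responses to LPS, but their few adherent neutrophils needn't have equal calcium on both supports. Similarly, F/F₀ would cancel much of the loss for transients, but after five minutes of adhesion, F₀ may already contain the effect I'm looking for.

So I wouldn't report any figure for calcium from these values. Measured fluorescence is 50% lower on gel, but I'd expect substantial dimming even with identical calcium. I'd finish each recording with ionomycin and saturating calcium, then compare each cell's F/Fmax, paired by donor. I'd also use a water-immersion objective if possible, and image identical cell-sized fluorescent beads on both supports to measure the optical loss. Only a difference that survives calibration should be attributed to the soft support.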